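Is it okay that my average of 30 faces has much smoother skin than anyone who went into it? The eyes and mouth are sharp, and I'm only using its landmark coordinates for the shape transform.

Yes, that's normal. Pores, blemishes and fine lines fall in different places on each face, so they average out, while the eyes and mouth stay sharp because they were aligned. Since your transform uses only the landmark coordinates, the smooth skin won't carry over to your stimuli.

Go ahead, with colour and texture change set to zero. If you later show the average itself to observers, use texture-preserving averaging, available in Psychomorph and WebMorph, because smooth skin raises attractiveness ratings.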